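What you are about to add may already be there. Human UDP-glucose dehydrogenase, made in bacteria, comes out gripping a bacterial mimic of its natural inhibitor. The enzyme therefore starts sluggishly even in your inhibitor-free control, and the lag looks like part of its character.

Likewise, a nutrient-binding protein should melt at a higher temperature when given its ligand. Sometimes it doesn't, probably because it picked up ligand in the cells that produced it. If so, both controls arrive partly treated.

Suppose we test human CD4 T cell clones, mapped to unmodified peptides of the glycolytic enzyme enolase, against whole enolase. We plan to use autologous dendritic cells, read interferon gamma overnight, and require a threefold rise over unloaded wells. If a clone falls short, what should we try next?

Ask whether the sample makes its own input, since that inflates the denominator and hides a real response. Dendritic cells need enolase themselves. Its peptides could be sitting in their HLA molecules, like those stowaway metabolites, and we would reject a clone for responding too readily.

Autoreactive receptors can fail this test with the autoantigen Ro60, probably because dendritic cells present their own copy. For enolase, we must check. Purified proteins can be stripped, but living cells keep making more. So repeat the assay with HLA blocker or isotype, at 10 µg/mL, on unloaded and loaded cells alike. Retain clones whose high baseline is blockable, and try the donor's monocytes, where a need for added enolase may still show.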